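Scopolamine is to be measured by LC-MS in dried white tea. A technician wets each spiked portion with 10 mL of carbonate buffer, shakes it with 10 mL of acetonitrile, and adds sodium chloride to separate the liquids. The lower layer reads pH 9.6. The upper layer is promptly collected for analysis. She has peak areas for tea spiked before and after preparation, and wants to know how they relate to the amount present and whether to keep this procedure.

Peak area is proportional to the amount present, the fraction reaching the upper layer and the instrument's response in that extract.

Suppose that mainly uncharged molecules cross, with partition coefficient P. The acid-base equilibrium gives their share as f = 1/(1 + 10^(pKa − pH)). If r is the ratio of organic to aqueous volume, mass balance gives the extracted fraction as approximately E = Pfr/(1 + Pfr).

Scopolamine has a pKa near 7.6. In citrate buffer at pH 5 to 5.5, f falls below 0.01 and pulls E down. This is the likely reason that wetting tea weakens the signal in citrate extractions.

Her aqueous layer is at pH 9.6, so f = 1/(1 + 0.01), or about 0.99. Protonation holds back almost nothing, and there is no reason on that account to omit water. She should keep wetting, partitioning and collecting promptly as planned.

For routine validation, dividing the raw area of the earlier spike by that of the equivalent later spike cancels the response factor and gives absolute recovery. She can then quantify against calibrants prepared in blank tea as usual.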